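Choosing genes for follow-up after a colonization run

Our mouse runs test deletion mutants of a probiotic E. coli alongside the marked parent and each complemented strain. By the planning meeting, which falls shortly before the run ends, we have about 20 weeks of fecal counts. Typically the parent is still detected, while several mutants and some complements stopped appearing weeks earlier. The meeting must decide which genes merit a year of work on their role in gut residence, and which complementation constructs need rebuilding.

The usual shortcut is to rank genes by when their mutants vanish from feces and to reject complements that also vanish. This confuses shedding with residence. After two to three months of negative pellets, gut contents can still hold 10 to 100 times the fecal detection limit. We could therefore overrate a gene or rebuild a working construct.

1. Retain all mice to the common endpoint, especially those with negative feces, because their carriage is unknown. Take a final pellet just before necropsy for pairing.
2. Collect proximal small intestine, ileum, cecum and colon contents separately from every mouse, using clean instruments. This step matters most, since it exposes both hidden carriage and regional defects.
3. Weigh, homogenize, dilute and plate on the selective medium used for feces, so that counts are comparable.
4. Calculate CFU/g = colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Repeat with one colony to find each detection limit, because scant samples are less sensitive.
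5. Confirm colony identity where pellet and segments disagree, to exclude other resistant organisms. Record confirmed cases as carriage without detectable shedding. Check plasmid-based selection against a chromosomal marker, since plasmid loss mimics clearance.
6. Compare strains within each segment using Kruskal–Wallis and Dunn's tests, which suit small groups. Give loads and fractions positive, listing wholly negative animals as undetected at those sites and limits.
7. Score rescue separately for shedding duration, load and distribution, because a complement can stop shedding early yet resemble the parent internally. Nonsignificance alone does not establish equivalence.
8. Prioritize genes whose deletion lowers or shifts internal carriage and whose complement restores it, since residence is what we intend to study.

Evidence for hidden carriage is limited, so check each strain background this way. With feces alone, rank genes for shedding only and mark carriage in negative groups, and its rescue, as undetermined.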